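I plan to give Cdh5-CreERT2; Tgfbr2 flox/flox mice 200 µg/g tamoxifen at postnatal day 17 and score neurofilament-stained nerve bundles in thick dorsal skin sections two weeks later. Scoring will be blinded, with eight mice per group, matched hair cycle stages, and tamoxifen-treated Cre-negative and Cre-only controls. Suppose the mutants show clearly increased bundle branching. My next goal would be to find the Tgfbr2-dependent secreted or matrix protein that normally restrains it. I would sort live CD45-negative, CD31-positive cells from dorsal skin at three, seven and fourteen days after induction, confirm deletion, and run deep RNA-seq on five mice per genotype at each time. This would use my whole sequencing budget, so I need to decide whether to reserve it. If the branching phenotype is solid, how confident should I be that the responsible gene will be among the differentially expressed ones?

The phenotype would tell me that deleting Tgfbr2 in some Cdh5-CreERT2-expressing cell increases branching. The sort assumes that this cell is CD31-positive and lives in the skin, which is a separate claim. My Cre-negative and Cre-only groups cover tamoxifen and Cre toxicity, and matching hair cycle stages covers the normal remodelling of skin nerves, but none of them locates the relevant deletion.

Tamoxifen at this dose will reach every tissue, including the nerve bundles themselves. VE-cadherin is not strictly confined to endothelium, and the barrier-forming perineurial cells are plausible sites of expression, as perhaps are some Schwann cells. I don't know whether my driver is active there at day 17. If it is, losing TGF-β signalling in cells that wrap the bundles and build their matrix would be a very direct way to change branching. Those cells would leave the sorter in the CD31-negative waste. Confirming deletion in the cells I kept would not warn me, and I would still get a convincing list, because endothelium losing Tgfbr2 should change many matrix genes regardless.

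Recombined endothelial cells might also lose CD31 and escape the gate, though removing TGF-β signalling should make a mesenchymal transition less likely. Even with a truly endothelial source, the few vessels serving nerves could be diluted by other blood and lymphatic endothelium, or leaky vessels could affect nerves through plasma proteins without any change in the responsible transcript. Three time points and five mice give reasonable coverage of timing and variation, but depth cannot recover a discarded population.

On the phenotype alone, I would put the chance of the gene being on my list at no better than about even, and that is a rough judgement. I won't commit the budget to this sort yet. First I will give the same tamoxifen dose at day 17 to mice carrying the driver and a Cre reporter, and examine skin bundles stained for CD31, the perineurial marker GLUT1 and Sox10. If labelling is confined to vessels, I will sequence as planned. If sheath cells or glia are labelled, I will trade a time point for sequencing them alongside the endothelium.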